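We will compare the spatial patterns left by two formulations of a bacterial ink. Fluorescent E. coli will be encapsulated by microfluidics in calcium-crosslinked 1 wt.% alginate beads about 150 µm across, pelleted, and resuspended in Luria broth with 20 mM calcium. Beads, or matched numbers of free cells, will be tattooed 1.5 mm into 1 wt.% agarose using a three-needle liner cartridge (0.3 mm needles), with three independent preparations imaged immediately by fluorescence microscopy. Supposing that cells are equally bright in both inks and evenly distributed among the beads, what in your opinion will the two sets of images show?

Let's follow the ink from tube to gel. Pelleting packs the beads and may leave clumps, but gentle resuspension should separate most of them. Broth contains salts and some phosphate that could weaken alginate, but 20 mM calcium maintains the crosslinks. The broth also adds a faint fluorescent haze to both inks. Agarose contains nothing that strips calcium quickly, and immediate imaging leaves no time for appreciable growth or swimming.

Next we reach the needles, which might crush the beads and free the bacteria. Tattoo needles are solid, so ink travels on and between them without being forced through a bore. Our beads are soft and hydrated, and the agarose yields easily. Some may deform or tear, but most would have to disintegrate to erase the pattern, and even fragments would keep their cells trapped. That makes wholesale release unlikely.

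Could the cartridge sieve them out? The central gap between three touching 0.3 mm needles is only about 50 µm, but beads can ride in the outer grooves and surrounding liquid into a puncture several times their width. We should expect patchier delivery, and possibly fewer deposited cells, despite the matched inks.

So we expect the bead ink to leave discrete bright spots about 150 µm across, singly or in clusters along the tracks, with dark gaps and a few distorted beads or stray cells. Free cells should leave a finer, more continuous signal lining the punctures and cracks. Both will stay near the needle paths, because bacteria cannot diffuse through intact 1% agarose.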